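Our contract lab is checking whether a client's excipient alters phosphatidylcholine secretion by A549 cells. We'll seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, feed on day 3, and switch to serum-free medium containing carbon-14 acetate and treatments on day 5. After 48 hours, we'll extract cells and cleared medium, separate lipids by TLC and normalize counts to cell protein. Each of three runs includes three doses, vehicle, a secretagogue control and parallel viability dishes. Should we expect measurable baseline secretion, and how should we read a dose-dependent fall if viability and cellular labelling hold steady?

Baseline secretion should be measurable, although probably only a small percentage of the labelled phosphatidylcholine. Your seeding should give a few million cells by day 5, and acetate labels their lipids readily. A549 cells are imperfect type II cells, however, so some release will be membrane shedding, and the secretagogue response may be modest.

Acetate also labels cholesterol and neutral lipids, but TLC separates those. An excipient metabolized to acetyl-CoA could dilute the label, but steady cellular phosphatidylcholine labelling would argue against that, just as steady viability would argue against toxicity. Glucose could run low over 48 hours, though the day 5 change replenishes it, and starvation that varied with dose would probably disturb cellular labelling too.

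Removing serum also removes the albumin and lipoproteins that keep released lipid suspended. The excipient could then largely determine where that trace of lipid ends up. If it is a surfactant, polymer or other lipid-binding material, it might carry phosphatidylcholine into the clearing pellet, hold it at the extraction interface or distort its migration on the plate. The medium contains far more excipient than the cells do, so this could produce a dose-dependent fall while every planned control looks normal. Without knowing its chemistry, I can't say how likely that is.

Go ahead, adding a recovery check to the first run. Take uncleared, labelled medium from extra untreated dishes, split it, add vehicle or each dose, and incubate it in cell-free dishes for 48 hours before clearing, extraction and TLC. If recovered counts fall comparably there, attribute the result to handling losses. If recovery is flat and the secretagogue works, report reduced phosphatidylcholine release from A549 cells with no detectable change in cellular labelling or viability.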